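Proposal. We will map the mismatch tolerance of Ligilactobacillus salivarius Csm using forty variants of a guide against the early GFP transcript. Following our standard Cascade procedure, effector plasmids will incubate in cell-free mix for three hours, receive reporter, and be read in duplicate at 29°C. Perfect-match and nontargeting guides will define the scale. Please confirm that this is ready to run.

Review. The scale depends on a gap between two controls, under timing inherited from another protein. An incubation that widens that gap for one protein can close it for another, leaving nothing against which to rank variants.

Pre-expression does widen it for Cascade, but with this Csm even a perfect match may show no repression afterwards. The effect is unexplained. All forty variants could look equally dead, and you would learn nothing about mismatches.

Please revise the procedure so that all plasmids enter the mix together, with effector at 1 nM and reporter at 0.5 nM, and begin a 16-hour read immediately. Keep the target early, because late sites may fail even with active Csm. Before ordering the variants, confirm that the perfect-match guide represses with simultaneous addition.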